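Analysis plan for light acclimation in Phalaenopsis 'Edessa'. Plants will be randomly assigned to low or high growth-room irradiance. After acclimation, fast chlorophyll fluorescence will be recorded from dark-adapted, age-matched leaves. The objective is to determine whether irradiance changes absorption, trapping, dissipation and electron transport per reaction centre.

Standard JIP-test fluxes will not suffice alone, because they presume energetically separate PSII units. Estimated connectivity is greater in this cultivar at low irradiance, and treatment effects can change sign or cease to be significant when it is included.

For every recording, fluorescence at 50, 100 and 300 µs, 2 ms (FJ) and the maximum (Fm) will supply the curvature constant C:

W = (F100 − F50)/(FJ − F50)
WE = 1 − [(FJ − F300)/(FJ − F50)]^(1/5)
VJ = (FJ − F50)/(Fm − F50)
C = (WE − W)/[VJ × W × (1 − WE)]

Each flux will be analysed twice with the same statistical model, once as calculated and once multiplied by its recording's 1 + C. That factor will also be compared between treatments.

Is the correction certain to recover the true fluxes? No. Leaf optics or the mix of PSII types could affect curvature too. The paired analysis reveals only which conclusions rest on the connectivity assumption.

Accordingly, similar factors and concordant tests will justify retaining the standard comparison. In any other case, both analyses will be reported, with concordant findings treated as conclusions and discordant ones flagged as model-dependent.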